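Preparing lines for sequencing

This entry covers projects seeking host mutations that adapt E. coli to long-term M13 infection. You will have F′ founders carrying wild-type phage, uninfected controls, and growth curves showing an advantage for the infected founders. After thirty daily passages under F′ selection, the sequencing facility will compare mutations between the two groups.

1. Make uninfected ancestor, freshly grown from frozen stock, about 1% of every inoculum. Otherwise most lines may lose M13, and their mutations would partly reflect life without it. At similar densities, combine 2 µl of culture, 2 µl of 1:100 ancestor and 196 µl of medium.
2. Supplement controls identically so that gene flow matches.
3. Spot every line's filtrate on an ancestral lawn every fifth passage and before sequencing, because rapid growth can outlast infection.
4. Run phage PCR on negatives before classifying them, since defective genomes can linger.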